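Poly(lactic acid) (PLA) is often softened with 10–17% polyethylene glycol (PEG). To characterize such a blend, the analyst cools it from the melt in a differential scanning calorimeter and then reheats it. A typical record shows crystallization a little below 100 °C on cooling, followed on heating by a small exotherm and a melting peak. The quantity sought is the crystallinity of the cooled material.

These traces can arise in two stages: PEG lets α crystals grow below 100 °C, and minor α′ develops unnoticed during reheating, then converts exothermically. Neither feature therefore proves that cooling produced α′, and assuming so can inflate crystallinity about 1.3-fold.

Assign each stage separately, preferably by X-ray diffraction, since few compositions have been verified. Otherwise, state that you assume α for cooling and α′ for reheating gains. Divide the cumulative cooling enthalpy per gram of PLA by Δhα = 45.7 + 0.74T − 0.0011T² J/g (T in °C), and report the maximum.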